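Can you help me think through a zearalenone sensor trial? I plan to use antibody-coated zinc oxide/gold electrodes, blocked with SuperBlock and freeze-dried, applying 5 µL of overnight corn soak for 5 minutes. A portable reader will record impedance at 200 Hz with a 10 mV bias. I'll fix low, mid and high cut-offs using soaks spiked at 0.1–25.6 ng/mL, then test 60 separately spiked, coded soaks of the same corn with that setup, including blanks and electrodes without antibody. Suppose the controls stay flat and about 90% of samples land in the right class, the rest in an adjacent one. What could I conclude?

You could conclude that the sensor and portable reader together work as a rapid, semi-quantitative screen for zearalenone in this corn soak, assigning low, mid or high correctly about nine times in ten over the range tested. With 54 of 60 correct, the 95% confidence interval is roughly 80–96%, far above the one in three expected from guessing among balanced classes.

The design supports that reading. You fix the cut-offs beforehand and test them on separately prepared, coded samples, so the score is a fair test of prediction. Flat blanks show that soak and incubation alone do not generate the response, and flat antibody-free electrodes show that it depends on the antibody. Errors confined to adjacent classes are what you would expect when a continuous signal with some scatter is divided into bins, especially if the misses lie near the boundaries.

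One might wonder whether a portable reader reports impedance higher or lower than a laboratory instrument would. That would matter if you borrowed cut-offs from another instrument, but here standards and coded samples pass through the same reader at the same frequency and voltage. A consistent offset or gain error moves the cut-offs and the samples together, leaving the classes unchanged. Any distortion or instability that did blur the classes is already counted in your 90%. You therefore need no benchtop comparison to support this conclusion.

Report the cut-off concentrations and the three-by-three table of true against assigned classes, so readers can see which way the misses went. A fair statement would be that, using 5 µL and a five-minute incubation, the portable sensor correctly classified about 90% of coded, zearalenone-spiked soaks of one corn, with no confusion between low and high.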